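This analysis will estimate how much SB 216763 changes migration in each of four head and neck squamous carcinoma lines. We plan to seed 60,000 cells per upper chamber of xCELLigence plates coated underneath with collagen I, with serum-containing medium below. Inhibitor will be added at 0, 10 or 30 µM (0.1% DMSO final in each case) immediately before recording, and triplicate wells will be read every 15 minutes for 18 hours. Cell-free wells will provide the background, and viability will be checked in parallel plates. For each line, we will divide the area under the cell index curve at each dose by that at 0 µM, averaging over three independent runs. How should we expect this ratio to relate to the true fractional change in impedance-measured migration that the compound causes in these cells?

The compound has little opportunity to interfere with this readout directly. SB 216763 is coloured, which could matter in an optical viability assay, but electrodes do not see colour, and micromolar amounts of a neutral molecule will not appreciably change the conductivity of medium. DMSO and collagen are matched across doses, and the cell-free wells account for the baseline.

Delivery deserves a thought, because the compound is hydrophobic. Some may bind serum or plastic, or precipitate at 30 µM, and dosing only the upper chamber would allow dilution into the lower one. That could flatten the dose response, but the ratio would still describe the treatment as applied. Dose both chambers and check the top concentration for crystals.

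GSK-3 inhibition can also change spreading and adhesion, so each cell reaching the electrodes might contribute a different signal. That would matter if you claimed a count of migrated cells, but it is part of the impedance-measured response you have defined. Cell loss would have to be comparable to the signal change to explain it, which your viability plates should reveal, and 18 hours leaves limited room for differences in proliferation.

You should therefore expect the ratio to track the true treated-to-control response without important systematic bias, provided each line gives a control signal well above background. The fractional change is the ratio minus one, so 0.6 means a 40% reduction in impedance-measured migration integrated over 18 hours at that nominal dose.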